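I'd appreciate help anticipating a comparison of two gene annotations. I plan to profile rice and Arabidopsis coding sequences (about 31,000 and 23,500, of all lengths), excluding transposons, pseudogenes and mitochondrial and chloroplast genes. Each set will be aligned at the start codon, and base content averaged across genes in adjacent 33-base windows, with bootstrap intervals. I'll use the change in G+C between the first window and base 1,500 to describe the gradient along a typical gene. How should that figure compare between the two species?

I start from the biology. Grass genes tend to be very G+C-rich near the start codon, especially at third codon positions, and become poorer downstream. Arabidopsis coding sequences stay much closer to their overall mean of about 44–45%.

What gives me pause is that the two ends of this comparison contain different genes. Every gene contributes to the first window, but only the longer ones, roughly a quarter to a third, reach base 1,500. Rice has many short genes that are G+C-rich throughout, so their dropping out could lower the curve without any change within a gene. Bootstrap intervals would not reveal that.

How large could this be? The value at base 1,500 already comes only from long genes, so the difference between your figure and their true decline is just the first-window G+C of all genes minus that of long genes. To erase the species contrast, long rice genes would have to start at around 50% G+C. But they too generally have G+C-rich beginnings, so I would expect a discrepancy of a few points at most, against a much larger decline. In Arabidopsis, with its narrower spread of composition, it should be smaller still.

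I also wonder about the first window, which contains the fixed ATG and reflects constraints on translation initiation. It may sit below a peak slightly downstream, but that should only trim the decline modestly.

So I expect a much steeper fall in rice, roughly 12–18 percentage points, from the low or middle 60s to the upper 40s, against roughly 0–3 points in Arabidopsis. That contrast reflects a real gradient within genes. I would describe it as an average profile, since most genes end before base 1,500 and short, G+C-rich rice genes can be fairly flat. Repeating the calculation on genes of at least 1,500 bases will give the strictly within-gene figure.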